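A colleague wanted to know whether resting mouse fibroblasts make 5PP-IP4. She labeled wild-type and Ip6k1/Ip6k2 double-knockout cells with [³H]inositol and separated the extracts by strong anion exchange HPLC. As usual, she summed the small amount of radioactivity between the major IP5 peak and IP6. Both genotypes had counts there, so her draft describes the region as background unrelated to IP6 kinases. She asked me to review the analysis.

Counts in that region come from two neighboring peaks. The earlier is I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5. The later contains 5PP-IP4 and, apparently, a co-eluting species. Removing all IP6 kinases can raise the first while strongly lowering the second, so her sum could conceal a large loss. Even in resting cells, most of the later peak can depend on these enzymes.

I recommend redoing the measurement as follows.

1. Confirm that IP6K3, IP7 and IP8 are undetectable in the double knockout.
2. Label both genotypes together for about five days in inositol-free medium with dialyzed serum. Extract with cold 1 M perchloric acid, keeping the lipid fraction for counting.
3. Locate the peaks with standards made using recombinant IP6K1. Labeled IP6 plus ADP gives the earlier standard, and labeled I(1,3,4,5,6)P5 plus an ATP-regenerating system gives 5PP-IP4.
4. Collect fractions small enough to integrate each peak separately. This is the correction that matters most.
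5. Divide each integral by its sample's lipid counts, then by the matching wild-type value. Do at least three experiments.
6. Call the knockout-to-wild-type ratio for the later peak R, and report 1 − R as its estimated IP6K-dependent share.

She should expect some signal to survive and describe it as unidentified. It does not by itself show remaining kinase activity. The calculation assumes that this material is equally abundant in both genotypes, and it understates the share if the material rises in the knockout.

For supporting evidence, she can give cells 10 mM sodium fluoride for one hour and look on a polyacrylamide gel for probable 5PP-IP4 accumulating only in wild type. The expected pattern rests on one human line and one separation method, so her fibroblasts need their own R. The fall may be smaller if they contain few pyrophosphates.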